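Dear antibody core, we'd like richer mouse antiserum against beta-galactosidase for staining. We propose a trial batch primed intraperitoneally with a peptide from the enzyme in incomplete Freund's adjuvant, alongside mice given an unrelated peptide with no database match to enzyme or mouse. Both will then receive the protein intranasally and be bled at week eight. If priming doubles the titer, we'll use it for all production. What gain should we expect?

Thanks for the outline. You would be deciding whether to add a step by comparing it with a substitute step, whereas in practice the alternative is to leave it out. A substitute can carry its own cost, and that cost then appears as a benefit of whatever it is compared with.

Here the substitute is the unrelated peptide. Should it depress the response to beta-galactosidase, your trial could clear the twofold bar, and you would prime every future batch without getting any more antibody.

We can't forecast a real gain, but an apparent one of about threefold can arise entirely from an unrelated peptide lowering the later response. How commonly is unknown, as the evidence is limited. A clean database search doesn't exclude it, and neither does finding no T cells or antibodies just after priming.

Please let us add two concurrent groups. One would receive adjuvant alone, to show whether your peptide raised the titer or the control lowered it. The other would receive buffer, to show what the adjuvant contributes. All four would get identical protein doses, and we would compare log10 titers with Tukey intervals and test the final sera against the control peptide itself. Put the peptide into production only if it beats adjuvant alone as well as the unrelated peptide, and delivers your doubling over buffer.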